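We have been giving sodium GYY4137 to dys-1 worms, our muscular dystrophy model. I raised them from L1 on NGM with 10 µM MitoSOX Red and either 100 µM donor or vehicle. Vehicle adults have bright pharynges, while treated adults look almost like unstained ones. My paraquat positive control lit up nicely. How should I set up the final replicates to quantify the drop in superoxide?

Change the staining design before collecting more. At those concentrations, GYY4137 can quench MitoSOX on the plate, so your treated animals may simply have received almost no usable probe. Paraquat shows only that the dye works when the donor is absent. This interference is sparsely documented and its chemistry is unsettled, so begin by looking for it yourself.

1. Make four kinds of seeded plate with no worms: vehicle (A), donor (B), dye with vehicle (C), and dye with donor (D). Copy your original mixing order and incubation, then compare color and fluorescence.
2. Run those four conditions in buffer with xanthine and xanthine oxidase to brighten the otherwise faint dye. The retained signal is (D − B) / (C − A). A shortfall from one that exceeds replicate variation means your existing images cannot measure suppression.

The essential change is to treat first and stain afterward. Try it on a small batch, because this fix rests on reasoning and has not been validated.

3. Raise synchronized dys-1 larvae to young adulthood at 20°C on donor or vehicle, leaving out the dye.
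4. Prepare one batch of donor-free staining plates at 10 µM MitoSOX, calculated over the whole agar volume. Never combine the two stocks.
5. Rinse the animals three times in M9 and stain in the dark. Stop as soon as vehicle worms are clearly above autofluorescence, since the donor's effect may wear off.
6. Let them feed for an hour on plates with neither reagent to clear the gut.
7. Hold microscope settings constant and measure the terminal bulb in unprocessed images.
8. Include vehicle worms exposed briefly to donor just before rinsing. If they are dimmer than other controls, suspect carryover. Equal brightness still leaves interference from internalized donor possible.
9. Check membrane potential in parallel, because depolarization also lowers staining.

Report a remaining decrease once an independent readout, such as a genetically encoded mitochondrial redox sensor, supports it. If worms still sit at background, keep suspecting the probe.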